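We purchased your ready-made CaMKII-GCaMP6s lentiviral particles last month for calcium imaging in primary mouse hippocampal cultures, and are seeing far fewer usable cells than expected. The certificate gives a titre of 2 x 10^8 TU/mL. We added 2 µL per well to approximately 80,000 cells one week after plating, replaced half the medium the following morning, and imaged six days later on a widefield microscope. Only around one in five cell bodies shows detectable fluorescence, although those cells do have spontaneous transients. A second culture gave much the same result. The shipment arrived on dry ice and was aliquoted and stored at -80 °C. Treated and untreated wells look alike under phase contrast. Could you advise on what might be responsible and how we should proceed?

The likeliest explanation is that more neurons are transduced than you can see. GCaMP6s is dim at rest, and CaMKII-driven expression is still rising at DIV 13. Your normal morphology and spontaneous transients are encouraging.

The quickest check is to record a spare well while adding KCl to 50 mM, which should reveal quiet, expressing neurons within seconds. Then fix and stain with anti-GFP, which recognises GCaMP, and NeuN, including an untreated control.

- If most neurons light up, delivery worked. Image at DIV 16 to 21, when expression and activity are stronger, in a recording solution with about 2 mM calcium and 1 mM magnesium, since Neurobasal can suppress firing.
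- If many stain but few respond visibly, expression is probably too low. Transduce at DIV 3 to 5 and allow 10 to 14 days.
- If only a fifth stain, the effective dose is probably too low. Your nominal MOI is 5, but cell line titres can overestimate delivery to neurons. Compare 2, 4 and 8 µL from a fresh aliquot overnight in half the usual volume, without polybrene, then return the saved conditioned medium. The hyaluronan-rich matrix around maturing neurons may also limit access, so in separate wells try fresh bovine testicular hyaluronidase at 10 to 30 U/mL with the virus, leaving both on for 48 hours. Hyaluronan influences synaptic function, so check transients and survival against virus-only wells.

Count positives as a fraction of neurons, and expect some negatives because this promoter favours excitatory cells. If these changes bring little improvement, please send us the lot number and staining images so we can investigate the batch.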